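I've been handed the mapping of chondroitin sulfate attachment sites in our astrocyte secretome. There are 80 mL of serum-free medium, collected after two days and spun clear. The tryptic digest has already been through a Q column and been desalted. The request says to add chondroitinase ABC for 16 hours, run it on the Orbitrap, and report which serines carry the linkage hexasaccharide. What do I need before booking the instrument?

Anion exchange collects nucleic acids along with glycosaminoglycans, and spinning the medium won't have prevented that. They inhibit chondroitinase, so 16 hours could leave me mostly octasaccharides, which the requested search would skip without warning.

So I need benzonase first: two hours at 37 °C in 50 mM Tris-HCl, pH 8.0, with 2 mM MgCl2 and 1 mM CaCl2. Then I'll heat-inactivate and wash the fragments out on an ultrafilter. The lyase goes in last.

I also need a wider modification list. On serine I'll allow 993.2809 + 379.1115n + 79.9568s Da, for n extra disaccharides (zero to four) and s sulfates, plus optional sialic acid at 291.0954 Da. I can prune it after inspecting spectra.

I don't know how large the effect will be here, since the evidence is slim and doesn't cover trypsin. I'll leave the nuclease out of one aliquot and compare totals for each remnant size, pooling charge states, adducts and sulfate losses. Until then, I won't read astrocyte biology into any long stub.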